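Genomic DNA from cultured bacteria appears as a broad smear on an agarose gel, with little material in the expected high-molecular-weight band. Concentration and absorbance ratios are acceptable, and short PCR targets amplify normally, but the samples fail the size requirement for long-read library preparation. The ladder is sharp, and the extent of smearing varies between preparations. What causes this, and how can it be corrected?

The DNA is most likely being fragmented by handling or nucleases, since the sharp ladder argues against a gel problem. Absorbance and short PCRs reveal neither.

Shearing is the first suspect. Replace bead beating and vortexing with lysozyme followed by SDS and proteinase K, use wide-bore tips, and purify by spooling or a high molecular weight kit.

To check for nucleases, incubate an aliquot in magnesium-containing buffer at 37°C for an hour and compare it with one kept cold in TE. If smearing worsens, repurify, and lyse future preps promptly in 25 to 50 mM EDTA. Harvest in late log phase, because old cultures contain degraded DNA.

Store DNA at 4°C. Size selection can rescue preps with enough long material, but otherwise extract again.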